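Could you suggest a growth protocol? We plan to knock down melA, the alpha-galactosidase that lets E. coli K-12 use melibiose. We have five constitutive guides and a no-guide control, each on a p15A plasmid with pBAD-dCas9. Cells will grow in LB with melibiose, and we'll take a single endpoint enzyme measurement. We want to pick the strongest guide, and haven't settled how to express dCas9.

Whatever you add to turn on dCas9 will also reach the control, so consider what it does to your readout. A supporting reagent that acts in the treatment's direction spends the assay's range before the test begins. Airway DNA-damage assays suffer from this: the repair inhibitors used to expose lesions can themselves raise breakage in differentiated cultures, which are unusually susceptible for unknown reasons.

You would ordinarily reach for 0.2% arabinose, but melA is a catabolite-sensitive gene. With gusA, that dose leaves little activity even without a guide, probably through catabolite repression. I suspect the same risk for you, in which case all five guides would look similarly unimpressive, however well matched the control.

Make your first attempt without arabinose. Basal pBAD expression can silence gusA about 100-fold, although leak varies with strain, medium and copy number. Dilute overnight cultures 1:50 into selective LB with melibiose, add a control lacking melibiose, and assay after about three hours. You want a wide gap between the controls, with good guides near the lower one. Judge by activity, since dCas9 can be sufficient even when faint on a blot. Should every guide be weak, introduce arabinose at very low doses and accept only those that leave the control's activity intact.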